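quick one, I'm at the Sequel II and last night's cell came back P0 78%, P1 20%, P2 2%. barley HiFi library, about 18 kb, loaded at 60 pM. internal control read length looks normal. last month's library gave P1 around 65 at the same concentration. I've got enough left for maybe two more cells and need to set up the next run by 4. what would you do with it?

That cell is underloaded, and I'd run one more at a higher concentration, keeping the last in reserve. Normal control reads suggest the instrument and sequencing chemistry are fine, so the likeliest problem is less library going on than you calculated, followed by poor polymerase binding.

Before 4, Qubit the library and any remaining bound complex, then check the concentration, insert size and dilutions in Sample Setup against last month's. Use the measured concentration after cleanup, since losses there are easy to miss. If you find an error big enough to explain this, correct it and load a true 60 pM.

If the numbers hold, redo annealing and binding with fresh primer and polymerase if time allows, and load at about 100 to 120 pM, with the same pre-extension and movie time. Check your volume first, because that could use both cells' worth. If so, I'd take one decent cell over two poor ones, but only after rebinding, even if that means running tomorrow. Doubling the existing complex would probably only bring P1 to around 35%.

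If freshly bound material also loads badly, suspect incomplete adapter ligation, damage or carryover from the barley extraction. Repeat the nuclease treatment and bead cleanup on anything left, or remake the library. Keep last night's reads, as they should be fine to pool.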